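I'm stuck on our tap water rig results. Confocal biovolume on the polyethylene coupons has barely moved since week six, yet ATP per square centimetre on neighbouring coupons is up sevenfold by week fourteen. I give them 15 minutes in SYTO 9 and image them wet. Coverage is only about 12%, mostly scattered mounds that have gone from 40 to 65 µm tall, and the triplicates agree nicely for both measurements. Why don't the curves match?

My best bet is that the confocal is missing the insides of the mounds. They've grown about 60% taller, so I'd expect biovolume to rise too. Even in thin, sparse biofilm, limited stain or light penetration can leave you measuring only each mound's outer shell, very reproducibly.

Look at side views for bright caps over dark cores, which projections hide. Then compare 15 with 45 to 60 minutes of staining, or try more concentrated dye. If the cores fill in, adopt that staining. If they only appear with more laser power, use depth compensation. Cryosectioning will show whether persistently dark cores are truly hollow.

Height alone won't explain sevenfold, so the cells may also be denser or more active. To separate those over your next samplings, split each coupon, image one piece and sonicate the other for total cell counts and ATP. If both rise while mounds look hollow, trust their trend and treat biovolume as a lower bound. Meanwhile, recalculate mound volume from the outer surface in your existing stacks. Report both volumes, since filling may include real voids.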